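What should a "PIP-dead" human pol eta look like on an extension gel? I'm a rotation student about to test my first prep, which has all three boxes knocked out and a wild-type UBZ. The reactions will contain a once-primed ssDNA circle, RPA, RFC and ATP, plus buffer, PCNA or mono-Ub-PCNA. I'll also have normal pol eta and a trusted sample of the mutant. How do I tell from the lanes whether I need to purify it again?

Both PCNA and mono-Ub-PCNA lower extension by this mutant below its no-clamp level in that system. You might expect it to ignore PCNA and benefit from ubiquitin, but the UBZ only gives net stimulation when at least one PIP box remains.

Read wild type first, and troubleshoot the assay if the clamps don't stimulate it. Next, check that your mutant's buffer lane is easily visible and comparable to the trusted sample's. Then judge its clamp lanes against that buffer lane. If those checks pass and both clamp lanes are weaker, don't repurify on that account.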